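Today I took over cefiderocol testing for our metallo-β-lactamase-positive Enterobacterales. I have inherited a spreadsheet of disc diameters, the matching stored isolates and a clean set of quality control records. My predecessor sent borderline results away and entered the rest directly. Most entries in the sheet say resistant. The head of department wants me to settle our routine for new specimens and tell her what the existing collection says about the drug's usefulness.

The entries that worry me are the ones that looked too obvious to send away. For this drug in these organisms, a zone below the area of technical uncertainty (ATU) does not establish resistance. With some materials, most such isolates can be susceptible in broth. MICs near the cutoff, the make of disc and agar effects on iron-dependent uptake are all plausible causes. Good control records do not exclude this.

First, I need to reopen every resistant or uncertain entry that lacks a suitable MIC. New specimens with such zones will stay pending, and only susceptible zones clear of the ATU will go straight out.

Second, I need microdilution in cation-adjusted Mueller-Hinton broth that has been depleted of iron. A validated kit will do, provided I check EUCAST's warnings about it. The wells get 5 × 10⁵ CFU/mL, followed by 18 ± 2 hours at 35 ± 1°C in air.

Third, I take as the endpoint the first well where growth drops to faint haze or a button below 1 mm, or I follow the kit's reading rules. After checking the current breakpoints, I call ≤2 mg/L susceptible and higher MICs resistant.

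Fourth, I add the clear disc susceptibles to those shown susceptible by MIC, counting each isolate once, and divide by everything tested. That figure goes to my head of department with the methods attached.

Finally, the supporting evidence covers few materials and no patient outcomes, so I want a local check. I will run some large-zone isolates in broth too, and tabulate results above, within and below the ATU, recording how I handled the middle group. I want overall category agreement of at least 90%, with false resistance in at most 3% of MIC-susceptible isolates. I will also calculate the share of MIC-resistant isolates that discs called susceptible, and refer some conflicts to a reference laboratory.

If most specimens need both tests, I will make broth our first test.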